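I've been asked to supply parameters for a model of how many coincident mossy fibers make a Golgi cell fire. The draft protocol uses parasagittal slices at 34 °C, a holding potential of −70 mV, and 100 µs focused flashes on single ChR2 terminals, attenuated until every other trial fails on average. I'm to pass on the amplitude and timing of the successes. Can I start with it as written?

These numbers are meant to describe normal operation, yet I'd be collecting them from something only just switched on. Where the stimulus works directly on the output stage, both the size and the timing of the response may belong to my method.

In the animal, a full spike invades a resting terminal. My faint flash would probably bring it up slowly, with less calcium entry. At this synapse that can mean currents two to three times too small, arriving around 7 ms late with wide scatter. The model would then demand too many coincident fibers, and would treat a precise input as a sloppy one.

So I can't assume all-or-none release, and the protocol needs an energy series. The evidence is thin and labs don't agree, which means finding out on my own rig. For each terminal I'll work upward from subthreshold, 80–100 trials at a time, using a detection window of at least 10 ms. I'll hand over only values from the beginning of the plateau, where amplitude and failures are steady and jitter should be roughly 0.1–0.2 ms. To be sure of one fiber, I'll keep the spot near 10 µm and confirm that responses vanish when I move it about that far.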